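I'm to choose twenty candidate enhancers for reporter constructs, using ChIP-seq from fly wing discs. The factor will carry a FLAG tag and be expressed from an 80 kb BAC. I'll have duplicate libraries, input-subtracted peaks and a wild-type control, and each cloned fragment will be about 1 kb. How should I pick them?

Any ranking compares regions, and mine won't all start with equal amounts of DNA. When a score depends on a side quantity, the extremes may just have more of it. I'm reminded of lung cultures that seem slow to transport particles, possibly only because they lie under deeper liquid.

My equivalent of depth is copy number. BAC reads map back to their source, probably inflating whatever survives subtraction. Suspect peaks can crowd that whole stretch despite both controls, so I could waste constructs on background.

I'll therefore get the clone's full coordinates and set aside every peak inside, however tall. I'll learn the motif from the rest, and readmit a peak only for a strong match near a distinct summit, provided that random windows in the interval rarely match. Then I'll pick my twenty.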